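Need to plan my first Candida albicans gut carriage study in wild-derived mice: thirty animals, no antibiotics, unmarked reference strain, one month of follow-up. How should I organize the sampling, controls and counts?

I'd make the cage the experimental unit: ten same-sex cages of three, with seven inoculated and three given vehicle, balanced by sex. Without antibiotics, carriage may be low or transient, so baseline screening and sensitive counts matter most.

- Culture feces twice in the preceding week, since wild-derived mice can carry their own yeasts. Identify and freeze any you find, and exclude cages with C. albicans.
- With animal and biosafety approvals in place, gavage about 10^7 washed yeast cells in 100 µL PBS, plating the inoculum to confirm the dose. Handle controls first and keep diet constant.
- Collect fresh pellets from each mouse on days 1, 2, 4, 7, 14, 21 and 28. Change cages on day 2 to limit reingestion, and treat early positives as possible transit.
- Weigh pellets, homogenize in 1 mL PBS, and plate 100 µL of neat and tenfold dilutions on Sabouraud agar with chloramphenicol. Count after 48 hours at 35°C. One colony from a 20 mg pellet equals 500 CFU/g.
- At the endpoint, culture stomach, small intestine, cecum and colon.

Confirm representative colonies on CHROMagar Candida or by MALDI, and compare a few late isolates with your stock by MLST. Report the proportion positive and log CFU/g, accounting for cage and treating negatives as below detection. If your strain is SC5314, expect relatively poor persistence; 529L or CHN1 usually colonizes better.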